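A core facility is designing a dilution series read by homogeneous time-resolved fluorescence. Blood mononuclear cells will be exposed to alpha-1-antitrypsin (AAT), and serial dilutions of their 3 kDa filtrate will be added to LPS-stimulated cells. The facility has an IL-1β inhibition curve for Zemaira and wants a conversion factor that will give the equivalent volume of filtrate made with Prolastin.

A quick conversion would describe Prolastin filtrate as somewhat weaker when its curve will probably be flat. To see why, work back from the well.

The dose delivered is the filtrate's activity multiplied by its fraction of the well volume. That activity tracks free Cys232 in the starting AAT, whose concentration is P × f, where P is protein molarity and f is free thiols per molecule. Using 4 mg/ml fixes P near 77 µM but leaves f unknown. Zemaira, purified with a reductant, has high f, while Prolastin has low f. If starting activity is near zero, every dilution is too, and no meaningful conversion exists.

Therefore, measure thiols fluorimetrically in each buffer-exchanged lot and calculate f = (sample thiol − blank)/P. Compare undiluted filtrates within donors, and fit curves only for active lots. Do not substitute potencies from ATP stimulation, where oxidized AAT is the active form.

This relationship has limited support and no validated threshold or proven proportionality, so take the effect size from your pilot.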